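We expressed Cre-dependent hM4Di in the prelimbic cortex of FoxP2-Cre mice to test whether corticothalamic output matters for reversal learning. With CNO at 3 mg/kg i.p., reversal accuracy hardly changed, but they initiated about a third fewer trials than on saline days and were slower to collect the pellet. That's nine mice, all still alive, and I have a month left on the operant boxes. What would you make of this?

My best bet is reduced motivation or arousal with reversal learning spared, but you can't yet attribute it to prelimbic cortex. CNO converts back to clozapine, and although many mice tolerate 3 mg/kg, fewer trials and slower collection are just what mild sedation looks like. A real circuit effect is also plausible, since prefrontal connections with mediodorsal thalamus support task engagement. It needn't be thalamic, though. Here FoxP2-Cre also labels some layer 5 cells, and its axons reach the ventral tegmental area (VTA), where losing input could reduce motivation. Prefrontal Cre patterns can vary, so check this in your own mice.

The deciding experiment is the same dose in mice without hM4Di. Start training about eight littermates now, or use mCherry controls if you have them. There isn't time for new surgeries, and initiation and collection can be measured on a simple rewarded schedule. If controls slow just as much, blame the drug. Test the group by drug interaction directly.

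Meanwhile, run your nine on vehicle, 1 mg/kg CNO and 0.1 mg/kg deschloroclozapine, counterbalanced and at least 48 hours apart. Give CNO about 30 minutes before testing and deschloroclozapine about 15, keeping food restriction steady. Slowing with both ligands, absent in controls, would be convincing. Use the third week for progressive ratio, free pellet consumption and an open field, and keep the fourth for repeats. A lower breakpoint with normal eating and movement points to effort, reduced eating to appetite, and reduced movement to sedation or motor slowing.

Your existing data can help today. Slowing from the first trial fits sedation or a motor effect, while a normal start followed by early quitting fits motivation. Also compare trials to criterion and perseverative errors over matched trial counts, because overall accuracy can hide a reversal deficit. Report the confidence interval, as nine mice won't exclude a modest one.

Perfuse only once the box time is used, then check for layer 6 expression, thalamic terminals and spread into striatum, where FoxP2 is also abundant. Keep the midbrain too, and immunostain for the reporter and tyrosine hydroxylase to look for axons in VTA. If the effect holds, infusing CNO into mediodorsal thalamus in a later cohort would test the projection itself, with VTA infusions for comparison if you find axons there.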